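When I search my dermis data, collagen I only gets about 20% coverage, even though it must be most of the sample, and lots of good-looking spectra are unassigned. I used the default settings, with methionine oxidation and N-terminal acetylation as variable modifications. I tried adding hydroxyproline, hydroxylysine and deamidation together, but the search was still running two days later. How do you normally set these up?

Start by adding only proline oxidation (+15.995 Da) to your defaults, and search a much smaller database. Roughly one residue in ten in collagen I is hydroxyproline, so your first search missed most helical peptides. The second probably stalled because all those prolines, combined with the other modifications, create an enormous number of candidates across a whole proteome.

Build a FASTA from the proteins in your first search, plus your species' collagens and common contaminants. Use Trypsin/P with two missed cleavages, fixed carbamidomethyl cysteine if you alkylated that way, and variable oxidation of methionine and proline. Drop N-terminal acetylation and allow five modifications per peptide, checking that any separate limit for proline is as high. For Orbitrap MS1 and MS2, use about 10 ppm precursor and 20 ppm fragment tolerance, with decoys and 1% FDR. Time one file first. It should take minutes to hours, and if it still crawls, try MSFragger in FragPipe.

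Once that works, add hydroxylysine in a separate pass against the small database. Include its galactosyl (+178.048 Da) and glucosylgalactosyl (+340.101 Da) forms on lysine if they matter to you, and allow three missed cleavages because they hinder trypsin. Leave deamidation until last, and restrict it to asparagine.

If many good spectra remain unassigned, run an open search on one file. Peaks at multiples of 16 Da suggest your hydroxylation limit is too low, while +43 Da points to carbamylation from urea. If there's no clear pattern, try a semi-tryptic search for processed ends and degradation products.

Calculate coverage against the mature chains, because the database entries include propeptides that are largely absent from dermal collagen and make up roughly a quarter of the sequence. Getting 60% or more of the mature chain is realistic, though cross-linked peptides will stay unassigned in an ordinary search.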